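How can a sensible requirement eliminate the right answer? Maize geneticists tracing a mutation that restores pollen fertility may demand that every fertile descendant carry it. But new restoring mutations arise in other genes, and each cross selects for them. One plant that is fertile for another reason then disqualifies the correct gene.

Biochemists cataloguing algal oil droplets may demand that a protein be enriched in the droplet fraction. Yet a genuine coat protein can show no enrichment, possibly because contaminants dilute it while shed coat enters the controls. In both fields, something true fails a test designed around the typical case, and is gone before anyone examines it.

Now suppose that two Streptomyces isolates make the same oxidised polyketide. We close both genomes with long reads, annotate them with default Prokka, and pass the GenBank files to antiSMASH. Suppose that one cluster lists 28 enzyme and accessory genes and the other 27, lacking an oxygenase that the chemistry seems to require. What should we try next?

Before hunting elsewhere for a substitute enzyme, ask what a gene had to satisfy to be listed. Any absolute requirement loses the real cases that break it. Prokka happens to predict RNAs first and discard coding sequences that overlap them. Even a doubtful tRNA on the opposite strand is enough. That tRNA would be our exceptional maize plant, and the oxygenase our unenriched coat protein. The clusters would look more different than they are.

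Unlike those researchers, antiSMASH has no rejects to reconsider, because it never receives them. Switching on gene finding won't help either, since it skips annotated records. So give it both unannotated FASTA assemblies, with `--genefinding-tool prodigal`, and rebuild the comparison. Search for the oxygenase with tblastn too. If the overlap rule is responsible, a full-length reading frame should appear between the expected neighbours.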